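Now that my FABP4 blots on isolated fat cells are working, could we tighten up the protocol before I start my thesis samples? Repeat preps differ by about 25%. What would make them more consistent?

I'd start with keeping albumin and fat out of the lysate, since both distort the protein assay. First, though, run one lysate in triplicate on two gels. If those lanes also differ by nearly 25%, work on the blot. If they agree within about 10%, the prep is the main source.

Without knowing your current protocol, these are the steps I'd standardize:

- Keep digestion constant, using one collagenase lot at about 1 mg/ml for 30 to 45 minutes at 37°C. Match the depot and collection time too.
- Handle cells gently with wide-bore tips and warm buffer. FABP4 is cytosolic and escapes from broken cells, so a growing oil layer is a warning.
- Wash three times by flotation. For cells used only for blots, leave BSA out of both digestion and washes, since washing doesn't reliably remove it. Your cells may be more fragile without it, so first compare yield and oil release with and without BSA on a split sample. Remove the liquid beneath the cells with a gel-loading tip.
- Lyse at a fixed ratio, such as one volume of packed cells to one of RIPA with inhibitors. Spin twice at 12,000 g for 10 minutes at 4°C, moving the lysate from under the fat into a fresh tube each time.
- Load less than you might expect. FABP4 is very abundant and saturates easily, so test 0.25 to 8 µg and choose the middle of the linear range.
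- Use a 15% or gradient gel and a 0.2 µm membrane, because a 15 kDa protein can pass through larger pores.
- Normalize to a total protein stain, excluding any albumin band at 66 kDa.

For the thesis samples, freeze washed cells and extract them in batches with your groups mixed. Make a large pooled lysate now, in single-use aliquots, to run on every gel.

Then try three parallel preps from one pool of tissue. Agreement within 10 to 15% is good enough to start. If your 25% came from different animals or donors, much of it may simply be biology.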